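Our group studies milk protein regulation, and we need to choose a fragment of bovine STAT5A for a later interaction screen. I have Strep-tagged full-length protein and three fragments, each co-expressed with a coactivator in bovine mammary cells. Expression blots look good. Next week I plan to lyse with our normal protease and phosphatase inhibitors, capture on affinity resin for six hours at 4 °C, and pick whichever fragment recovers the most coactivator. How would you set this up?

Make sure the fragments last the full six hours, or you may simply select the most durable one. Cutting a protein can expose it to degradation in chilled lysate, where normal cocktails inhibit proteasomes poorly. Expression blots miss this.

1. Prepare MG-132 at 10 mg/mL in DMSO. Just before use, add 2 µL per mL to lysis and binding buffers, giving 20 µg/mL on top of your existing inhibitors.
2. Rehearse the incubation with and without it, matching DMSO. Its benefit is sparsely documented and may not extend to STAT5A. Blot resin and liquid together at zero and six hours.
3. Divide late by early signal for each bait and the coactivator. If MG-132 is needed to keep these values near one, use it in all samples, including controls. If losses continue, capture for less time.
4. Rank fragments at similar bait recovery by bound/input coactivator, less the value from a coactivator-only sample. Should the constructs change coactivator levels greatly, express it separately and add equal portions.

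If your later screen uses DNA beads, verify the site too, because its configuration can determine which partners are recruited.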